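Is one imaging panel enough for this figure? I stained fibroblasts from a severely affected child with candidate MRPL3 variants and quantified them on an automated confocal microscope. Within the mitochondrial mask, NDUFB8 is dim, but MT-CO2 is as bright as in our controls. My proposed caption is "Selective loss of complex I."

You need more before writing "selective." When mitoribosomes are faulty, fibroblasts can keep their MT-CO2 yet lack adequate complex IV activity, so your images could conceal a combined defect. Stain additional wells for nuclear-encoded COX4 and measure cytochrome c oxidase activity in a parallel culture. Activity below the reference range means deficiency, however bright MT-CO2 looks. Claim sparing only if activity and several subunits are normal. Few such cases are documented, so let those tests decide for your cells. Bright MT-CO2 alone does not weaken MRPL3 as the candidate.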